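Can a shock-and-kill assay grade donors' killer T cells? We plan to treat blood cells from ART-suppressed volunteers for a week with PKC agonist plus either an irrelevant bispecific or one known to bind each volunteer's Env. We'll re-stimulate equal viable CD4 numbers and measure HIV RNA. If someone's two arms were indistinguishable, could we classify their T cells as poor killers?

Best answer: Unrecognised Env would be the usual objection, but you have binding covered.

What bothers me is that each person's zero point is a manipulated sample. If the manipulation has already produced much of the possible change, you only measure the remainder. Fungal strains with a repressible gene can mislead this way, being partly defective before repression, so that shutting the gene down seems to matter little.

Here the agonist is the manipulation, and its effect varies between people. You could label someone's T cells defective when there was simply little inducible signal left to remove.

PKC agonist alone lowers re-stimulated RNA in some donors, though the mechanism isn't established, so your two arms can't support that classification. Give every volunteer replicate vehicle and agonist-only cultures too. Using a preset rule, mark those whose drop exceeds replicate variation, and check that control RNA sits comfortably above the quantification limit. Keep marked volunteers in the report, recording their nulls as "killing ability undetermined".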